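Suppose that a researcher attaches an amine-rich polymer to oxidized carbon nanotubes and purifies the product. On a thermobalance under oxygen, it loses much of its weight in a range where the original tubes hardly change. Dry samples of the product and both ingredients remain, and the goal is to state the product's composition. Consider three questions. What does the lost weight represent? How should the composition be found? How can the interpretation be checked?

1. The lost weight can include nanotube carbon, because coated tubes apparently burn along with the polymer. Subtracting a bare-tube run misses this and can leave the polymer estimate two to three times too large.

2. Measure nitrogen mass percentages in all three materials by elemental analysis. The polymer percentage is 100 × (N_product − N_tubes)/(N_polymer − N_tubes), and tubes make up the rest.

3. Compare the loss with that polymer content plus the bare tubes' share. A large excess points to early burning, which is worth checking because the evidence for it is narrow and indirect.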